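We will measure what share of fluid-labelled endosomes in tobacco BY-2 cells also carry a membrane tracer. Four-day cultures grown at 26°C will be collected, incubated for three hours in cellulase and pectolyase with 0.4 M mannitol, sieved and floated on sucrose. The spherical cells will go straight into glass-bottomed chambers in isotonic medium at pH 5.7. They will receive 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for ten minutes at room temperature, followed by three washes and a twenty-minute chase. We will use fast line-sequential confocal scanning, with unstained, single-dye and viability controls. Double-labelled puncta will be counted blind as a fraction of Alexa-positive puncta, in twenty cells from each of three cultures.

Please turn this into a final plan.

The usual worry with a fluid tracer in plant cells is that dye lingers in the wall and outshines the tiny amount inside endosomes. These cells, however, are protoplasts, used straight after flotation, so they should rebuild very little wall before imaging. Sieving and flotation also remove much of the debris that could bind dye. At 2 mM, even a vesicle with a 100 nm lumen would hold about six hundred Alexa molecules, which makes detection after washing plausible, although the faintest puncta may be missed.

False overlap is another risk, since both dyes can be excited at 488 nm, but their emissions are well separated and the single-dye controls will reveal any leakage. The opposite error, in which an endosome moves between channels, is largely removed by line-sequential scanning. Damaged protoplasts could admit both dyes without endocytosis, though diffuse cytoplasmic Alexa should make them obvious, and the viability controls will show how common they are.

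The timing also looks reasonable. Both tracers enter together, and after thirty minutes much of the internal FM4-64 should still be in endosomal compartments. Some FM4-64 puncta will probably lack detectable Alexa, but these do not enter the chosen denominator. I would expect a high fraction, with less confidence about its exact value, and it will describe protoplasts, whose uptake may differ from that of walled, turgid cells.

I would run this as written. Digest the four-day cultures for three hours, sieve, float and transfer directly to isotonic medium at pH 5.7. Label for ten minutes with 2 mM Alexa 488 hydrazide and 10 µM FM4-64, wash three times, chase for twenty minutes and image alongside the planned controls. Count twenty cells per culture blind, and report the double-labelled share of Alexa-positive puncta with the three cultures as the replicates.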